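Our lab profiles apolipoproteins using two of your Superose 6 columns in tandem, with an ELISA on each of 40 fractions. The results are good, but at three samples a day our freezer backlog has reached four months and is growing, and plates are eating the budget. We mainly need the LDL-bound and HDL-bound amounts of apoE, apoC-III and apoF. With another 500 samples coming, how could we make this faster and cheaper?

I'd pool the fractions before the ELISAs and move to a single column. Pooling cuts the cost, while the shorter run tackles the backlog. ApoF needs a third pool, though, because over months at -80°C it leaves LDL and elutes near 96 kDa. Its HDL peak, near 470 kDa, appears stable, so estimate LDL-bound apoF as LDL plus the 96 kDa pool. Recovery may not be exact, so match storage times between groups and check a few plasmas fresh and again months later.

You can start pooling now. Use your existing profiles to define LDL and HDL windows, and run your oldest samples out past albumin to set a separate 96 kDa window for apoF. Combine equal volumes from each fraction within each window. That takes you from 120 measurements per sample to seven, so 500 samples need about 90 plates in duplicate. Check the lipoprotein windows with a cheap cholesterol assay, since albumin dominates the UV trace near HDL. Before any bench work, sum your old fraction data over those windows to see what pooling would give and whether the pools will stay above each assay's quantification limit.

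Splitting the tandem pair roughly halves the run time, and one column usually separates LDL from HDL well. For a 10/300 Increase column, try 100 to 200 µL of plasma at 0.5 mL/min, which takes about 50 minutes. You lose some resolution between VLDL and LDL, which matters for apoE and apoC-III, and between HDL and released apoF, so compare about 20 samples both ways, including high-triglyceride and long-stored ones. Expect six to eight samples a day, or 15 or more with a cooled autosampler running overnight and the windows collected directly. At 15 a day, the new 500 take about seven working weeks. If you have another system, the spare column can run in parallel. Spin samples before loading, clean regularly, and track a control plasma.

Precipitating apoB particles with PEG is faster still, handling dozens of samples a day. You measure whole plasma and supernatant and take the difference. However, it counts VLDL with LDL and free protein with HDL, and can bring down some apoE-rich HDL. Avoid it for apoF in stored plasma, since what has left LDL would probably count as HDL. For the other two, I'd use it only if apoB-bound versus the rest answers your question, after checking each protein against the columns.

Keep the full tandem profile for very lipemic or unusual samples. If apoF proves too dilute in the pools, reduce its ELISA dilution before trying concentrators, which can lose protein.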